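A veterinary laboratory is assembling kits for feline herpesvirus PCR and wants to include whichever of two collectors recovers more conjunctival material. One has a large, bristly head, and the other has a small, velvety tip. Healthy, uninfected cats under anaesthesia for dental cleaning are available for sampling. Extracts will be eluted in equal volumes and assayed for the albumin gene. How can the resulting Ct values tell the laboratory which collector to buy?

Write recovered DNA as N = A × c × d × h × r, where A is the cat's available DNA and the other terms are the fractions contacted, detached, held and released. Stiffness mainly raises d, so it cannot predict the product.

Sampling one eye with each device, assigned randomly, approximately cancels A. At threshold, N × (1 + E)^Ct is constant, where E is amplification efficiency. Therefore, swab yield/brush yield = (1 + E)^ΔCt, with ΔCt the average within-cat difference, brush minus swab.

Expect a small flocked swab to beat a cervical brush roughly fivefold, although which fractions explain this remains untested.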